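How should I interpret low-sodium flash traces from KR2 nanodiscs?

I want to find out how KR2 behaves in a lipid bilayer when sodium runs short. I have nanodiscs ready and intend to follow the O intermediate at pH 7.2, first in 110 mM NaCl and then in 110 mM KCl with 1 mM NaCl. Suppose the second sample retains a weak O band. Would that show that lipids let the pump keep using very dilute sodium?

These traces arise when a flash starts the photocycle and some of the protein accumulates in the late, red-shifted O state. The band's height reflects how much is in that state at once, and the replacement salt can affect it. In detergent at pH 7.2, KR2 shows barely any O with 1 mM NaCl, yet gives a small signal when 110 mM KCl is also there. You could therefore credit lipids and sodium with something that depends on KCl.

Labs do not all get the same result, and the effect isn't established in membranes. Treat potassium as a possible substrate and test your discs as follows.

1. Make the essential comparison first. Exchange two portions of one nanodisc batch into 1 mM NaCl, 50 mM Tris-HCl, pH 7.2, one with 110 mM KCl and one without. Make sure that carryover leaves their sodium equal.
2. Record both at the same protein concentration and flash energy, keeping your high-sodium sample as a reference.
3. Calculate O amplitude with KCl minus O amplitude without it. This is the part that depends on adding the salt. The pair differs in ionic strength as well as potassium, so it leaves the cause open.
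4. Try a further sample with 110 mM N-methyl-D-glucamine (NMG) chloride in place of KCl, with sodium, pH, protein and flash unchanged. NMG is bulky and is not transported. If KCl reproducibly gives more O, that points to a cation-specific effect.
5. Test pumping separately, because O amplitude does not measure it. Whole-cell voltage clamp works, with intracellular sodium varied by replacing it with NMG. Use membrane-targeted eKR2, as unmodified KR2 gives negligible currents in mammalian cells.

Use the nanodisc spectra to describe the photocycle in lipid, and let the currents decide what you say about pumping dilute sodium.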